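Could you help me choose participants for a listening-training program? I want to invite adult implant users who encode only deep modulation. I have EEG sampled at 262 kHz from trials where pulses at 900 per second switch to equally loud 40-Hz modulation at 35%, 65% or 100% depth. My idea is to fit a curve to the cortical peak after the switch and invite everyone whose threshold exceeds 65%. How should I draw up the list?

Change the measure before selecting anyone. That cortical peak commonly appears only at full depth, even in people who encode much shallower modulation, so your rule would invite many of the wrong people.

Reanalyze the modulated portions for the 40-Hz steady-state response. Use the mastoid opposite the implant against Cz and, before filtering, bridge each pulse linearly from 100 µs before onset to 900 µs after.

Next, verify each candidate's signal, since residual artifact could make a poor encoder look excellent. Record full-depth modulation for five minutes apiece at 34, 37, 40 and 43 Hz. Unwrapped phase lag should rise by roughly 11–18 degrees per hertz, corresponding to 30–50 ms. A flat line means contamination, so leave that person unclassified.

For verified candidates, discard the 5% of segments with the widest voltage range and run Hotelling's T² on the complex 40-Hz coefficients. A repeatable response with p < 0.05 at 35% or 65% rules out your target category. The others are only possible invitees, because nondetection does not prove absent encoding. Test their modulation detection behaviorally before enrolling them.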